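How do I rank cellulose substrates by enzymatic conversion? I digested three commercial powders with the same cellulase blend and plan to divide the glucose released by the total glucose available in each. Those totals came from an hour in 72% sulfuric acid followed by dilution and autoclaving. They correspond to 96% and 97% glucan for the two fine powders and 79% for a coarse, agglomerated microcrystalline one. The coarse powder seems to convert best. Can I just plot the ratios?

Recheck that 79% first. An hour in acid can leave agglomerated cellulose partly intact, even at ordinary crystallinity, which shrinks your denominator and inflates conversion. Ball-mill and dry the portion used for composition, then swell it for four hours at room temperature before diluting and autoclaving. This duration is not widely validated, so run one-hour tubes too. Glucose should increase while xylose and mannose stay put, whereas falling xylose means degradation. Look for a pellet, compare the summed polymers with the dry weight, and disclose any remainder. Then recalculate your ranking with the new glucan value.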